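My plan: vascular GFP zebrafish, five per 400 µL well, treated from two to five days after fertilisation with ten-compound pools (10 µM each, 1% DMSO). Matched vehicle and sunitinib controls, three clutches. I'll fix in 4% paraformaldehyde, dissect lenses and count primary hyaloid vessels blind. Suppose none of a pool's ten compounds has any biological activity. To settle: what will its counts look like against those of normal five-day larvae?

Let's start with what is left in the well once we declare all ten compounds inactive: five larvae, 400 µL of medium, 1% DMSO and a nominal 100 µM of inert material. The hyaloid vessels are growing and remodelling around the lens during these three days, so we need to ask whether any of that disturbs them.

The solvent is the obvious candidate. If DMSO suppressed vessel formation, an inactive pool could resemble a weak inhibitor when set beside untreated fish. However, oedema and abnormal development generally become a concern at roughly 2% and above, and larvae usually tolerate 1% well. We also start at two days, after the most sensitive early stages. With only a few primary vessels per lens, a convincing false hit would require losing one or more from most eyes, which is far more than we would expect at this dose. Our vehicle wells share the exposure, so even a slight solvent effect would not be credited to the pool. An untreated well would show its size directly.

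Next we consider the physical conditions. The compounds add only about 0.1 mM of solute, against roughly 140 mM from the DMSO, so their osmotic contribution is negligible. Each larva has 80 µL, lives on its yolk and receives oxygen through a shallow layer of medium. With evaporation kept low, we have little reason to expect a developmental delay large enough to remove primary branches.

So we should expect the inactive pool to give essentially normal five-day counts, roughly 100% of vehicle, with ordinary variation between lenses and clutches. Sunitinib should give clearly fewer vessels, and the pool should score as a negative.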